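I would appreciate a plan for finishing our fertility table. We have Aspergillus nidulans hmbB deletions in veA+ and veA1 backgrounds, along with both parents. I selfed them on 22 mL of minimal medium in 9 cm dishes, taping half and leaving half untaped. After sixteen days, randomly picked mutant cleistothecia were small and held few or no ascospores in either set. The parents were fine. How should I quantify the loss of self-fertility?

Counts like yours arise when both treatments miss the conditions this mutant needs. Tape apparently restricts oxygen too much, and an ordinary untaped plate too little, whereas the parents tolerate both. Random picking also favours the common miniature bodies.

1. Add dishes containing 40–45 mL of agar and never seal them. Include complete medium, on which this approach is known to work. Repeat your existing treatments too, because support is limited and the best depth may depend on your dishes.
2. Give colonies room for free margins. Keep them dark at 37 °C, outside airtight containers, and check for drying.
3. Reserve plates for weeks two, four and six, since spores accumulate slowly.
4. Collect the scarce full-sized cleistothecia from the margins. Measure and crush ten or more cleaned bodies singly, distinguishing spores from reddish debris microscopically. Tabulate miniature bodies separately, with each class's frequency.
5. Spread at least 100,000 mutant spores and calculate 100 × colonies / spores plated. Expect about one percent viability early and essentially none by week six.

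Compare each deletion with its own parent, emphasizing week four, and state agar volume, closure, age and position beside every value.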